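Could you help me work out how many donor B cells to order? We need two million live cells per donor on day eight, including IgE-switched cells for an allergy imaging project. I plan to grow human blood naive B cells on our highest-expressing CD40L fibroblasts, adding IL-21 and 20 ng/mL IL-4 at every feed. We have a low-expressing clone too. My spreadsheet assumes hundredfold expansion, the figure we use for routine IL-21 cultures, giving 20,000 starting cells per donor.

Move to plentiful low-expressing feeders, give a small dose of IL-4 once, and measure expansion under those conditions before ordering. Your hundredfold figure belongs to cultures without IL-4. You need that cytokine for IgE, but even 1 ng/mL can reduce survival, and high CD40L aggravates the loss. You could plausibly finish with half your target or less.

1. Start with 1,000 B cells and about 4,000 low-expressing feeders per well in 96-well plates. Keep feeder numbers generous, since thinning them sacrifices yield.
2. Supply 10 ng/mL IL-21, and titrate IL-4 upwards from 0.1 ng/mL at seeding. Replace only IL-21 when feeding.
3. In the same pilot, cross zero and 1 ng/mL IL-4 with both clones and two feeder densities. Randomise replicate wells from several donors.
4. On day eight, measure absolute live B-cell numbers, viability and IgE-switched cells. Plot individual wells, comparing clones separately at each IL-4 level.
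5. Code IL-4 (A) and CD40L expression (B) as −1 or +1. Fit y = b0 + b1·A + b2·B + b12·A·B for each response, adding donor and density terms where supported. Moving to high CD40L changes the response by 2(b2 + b12·A), so a negative b12 means the two signals work against each other.
6. Choose the lowest IL-4 dose that supplies enough switched cells, and confirm it in new donors.
7. Divide two million by a conservative expansion figure from that confirmation, then allow for thawing losses. For illustration, twenty-fivefold expansion would require 80,000 live starting cells.

The pilot matters because the feeder ranking rests on few clones and donor variation is poorly known. Revisit the choice if your harvest moves to days 11–14, when IgE secretion on high CD40L can catch up.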